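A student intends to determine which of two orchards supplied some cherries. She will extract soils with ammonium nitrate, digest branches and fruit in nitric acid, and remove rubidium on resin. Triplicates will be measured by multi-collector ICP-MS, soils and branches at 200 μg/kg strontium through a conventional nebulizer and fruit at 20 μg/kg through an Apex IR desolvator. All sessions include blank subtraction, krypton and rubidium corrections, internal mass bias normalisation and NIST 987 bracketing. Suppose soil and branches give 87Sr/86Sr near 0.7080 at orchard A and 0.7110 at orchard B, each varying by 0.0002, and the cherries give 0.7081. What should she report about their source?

Let's put the numbers on a line. Orchard A sits at 0.7080 and B at 0.7110, each varying by 0.0002. The cherries fall within A's range and 0.0029 below B. Branches agree with soils at both sites, so the extracts represent what the trees take up.

We should ask whether measuring the fruit differently could have moved it that far. A desolvator can change mass bias relative to a conventional nebulizer. However, internal normalisation corrects that within each measurement, and NIST 987 bracketing ties every session to the same scale. We would expect a residual offset of roughly a few in the fifth decimal place, far too little to turn B into A.

The fruit solution is also ten times more dilute, so could blank or interferences matter more? The desolvator recovers much of that signal through higher sensitivity, blank and krypton are subtracted, and rubidium is both removed and corrected for. Leftover rubidium would raise the ratio, towards B. For contamination with an ordinary ratio near 0.709, no amount could pull 0.7110 down to 0.7081, and even at 0.707 it would have to supply about three quarters of the strontium.

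She should report that the cherries match orchard A and are inconsistent with orchard B, so A is the source of the two candidates. Other places can share that ratio, so the assignment rests on these being the two possible suppliers.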